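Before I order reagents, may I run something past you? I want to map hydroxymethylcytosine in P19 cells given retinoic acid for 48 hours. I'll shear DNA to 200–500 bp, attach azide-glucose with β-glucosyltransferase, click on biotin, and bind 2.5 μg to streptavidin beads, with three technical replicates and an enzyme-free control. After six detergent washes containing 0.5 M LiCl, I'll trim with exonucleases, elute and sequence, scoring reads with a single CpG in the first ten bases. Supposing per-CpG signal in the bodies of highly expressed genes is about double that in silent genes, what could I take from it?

I'm asking what, besides hydroxymethylcytosine, could give active genes twice the signal. The glucosyltransferase is selective for that base, and it acts here on purified, sheared DNA, so open chromatin gives active genes no labelling advantage.

Could nonspecific binding do it? Six detergent washes with 0.5 M LiCl should remove most untagged DNA while leaving biotin bound, and the enzyme-free control shows what remains. Background would need to rival the real signal and favour active genes to create this difference. An even background would shrink it.

I also wonder about how much DNA and how many CpGs each class contributes. Scoring per eligible CpG handles most of the difference in CpG content, and the single-CpG rule mainly removes dense islands, a small part of most gene bodies. Active genes tend to replicate early and so are slightly overrepresented in dividing cells, but I'd roughly estimate that at tens of percent in an unsynchronised culture. Doubling would require nearly every cell to have copied its active genes and none of its silent ones.

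I'd therefore take the result at face value: in these retinoic acid-treated P19 cells, highly expressed gene bodies carry more hydroxymethylcytosine per scored CpG than silent ones, by roughly twofold in capture signal. That fits the mark's established association with active gene bodies. It is a relative enrichment, so it doesn't give the percentage of modified cytosines or show that the mark drives expression, but the plan suits this comparison and I'd order the reagents.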